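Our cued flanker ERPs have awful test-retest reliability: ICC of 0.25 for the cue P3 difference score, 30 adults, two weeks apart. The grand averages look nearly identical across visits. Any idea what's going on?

Most likely nothing is wrong with your recordings, and the subtraction is the problem. The P3s in two cue conditions are highly correlated, so taking their difference removes most of the stable variation between people while keeping the noise from both. Matching grand averages show that the group effect is stable, whereas the ICC depends on people differing consistently. If everyone has a similar effect, it will be low.

The next candidate is too few trials, since difference scores often need 100 or more per condition. Noisy scoring comes after that, particularly if you use peaks or one electrode. Real changes between visits, from sleep, strategy or cap placement, are also possible, though your matching averages argue against a general practice effect.

To tell these apart, calculate the retest ICC for each condition alone, then the split-half reliability of the difference within each visit, using many random splits and the Spearman-Brown correction. Condition ICCs around 0.7 or higher with poor split-half values implicate the subtraction. Poor values throughout suggest noise or scoring. Good split-half values with poor retest agreement point to changes between days, so standardise time of day, practice and cap positioning. Plot visit one against visit two as well, because a couple of outliers can wreck an ICC with 30 people, and your confidence interval already runs from roughly zero to 0.55.

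With the existing data, use mean amplitude over a small parietal cluster in a fixed window. Then compare the standardised measurement error of the difference with its standard deviation across participants. If the two are similar, nearly all the spread is noise. More trials help only so far: even if trial noise is the whole problem, doubling them takes 0.25 to about 0.40.

If it stays low, keep the difference score for group effects. For individual differences, use the single-condition P3, accepting that it is less specific to cue processing, or strengthen the cue manipulation.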